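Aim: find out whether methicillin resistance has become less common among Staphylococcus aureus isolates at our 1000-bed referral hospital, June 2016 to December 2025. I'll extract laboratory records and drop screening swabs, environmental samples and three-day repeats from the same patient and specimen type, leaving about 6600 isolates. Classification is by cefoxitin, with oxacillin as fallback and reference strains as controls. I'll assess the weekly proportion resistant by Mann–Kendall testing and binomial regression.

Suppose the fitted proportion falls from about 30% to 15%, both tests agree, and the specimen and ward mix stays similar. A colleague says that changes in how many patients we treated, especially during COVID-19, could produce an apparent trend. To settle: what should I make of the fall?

The obvious reading is that methicillin resistance has roughly halved among our clinical S. aureus isolates. With about 6600 isolates, a fall of 15 percentage points is far beyond sampling noise.

Could patient numbers produce it? They would certainly move the weekly count of resistant isolates, but I am measuring a proportion. Treating half as many similar patients halves both resistant and total isolates, so 30% remains 30%. Quiet weeks give noisier estimates, with no push in either direction, and binomial regression already gives them less weight. To create a trend, the pandemic would have had to change which patients were sampled, for example by shifting cultures from intensive care to outpatients. That shift would need to be large and lasting, and the similar specimen and ward mix argues against it.

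The fall therefore stands. I'll report that resistance declined from about 30% to 15% of clinical isolates at this hospital between 2016 and 2025, with the regression's confidence interval, and that changing patient volume does not explain it.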